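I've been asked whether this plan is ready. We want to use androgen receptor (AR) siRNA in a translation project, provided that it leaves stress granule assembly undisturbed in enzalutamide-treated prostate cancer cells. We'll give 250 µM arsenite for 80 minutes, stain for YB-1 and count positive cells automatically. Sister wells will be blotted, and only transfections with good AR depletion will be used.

Failed knockdown is the obvious worry, but the blots cover that. What bothers me is certifying something as undisturbed from one hard push and one late look. An output that tops out easily can stay level while its support dwindles. Old mice can produce nearly youthful inner-ear emissions despite losing many of the cells responsible, possibly because the survivors suffice.

Our granule count could be just as falsely reassuring. AR's contribution disappears above about 100 µM arsenite, probably overridden by general stress. We would approve the siRNA and carry an unnoticed granule defect into the project.

So it isn't ready. Enzalutamide, at 10 µM for 24 hours, sensitises these cells to around 20 µM arsenite, which does nothing visible alone. I'll ask for a 0–100 µM pilot to find the lowest dose giving granules only with both treatments. We should then fix at 30, 60 and 75 minutes. Knockdown cells lag at 30–60 minutes and catch up around 75, so the early wells must decide whether this siRNA is acceptable.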